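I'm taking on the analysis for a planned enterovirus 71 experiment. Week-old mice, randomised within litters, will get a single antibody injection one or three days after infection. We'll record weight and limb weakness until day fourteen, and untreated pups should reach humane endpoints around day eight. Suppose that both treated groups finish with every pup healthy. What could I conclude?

We'd be looking only during the period when borrowed protection is likely still present. A population held down by a dwindling supply of inhibitor may recover later, and I can't tell that from elimination while it is still being held.

Here residual virus might sit in muscle or spinal cord until the antibody falls. I could overstate survival, and also call the two timings equivalent before any difference had emerged.

So I could claim health through day fourteen, and nothing about cure. With lyssaviruses, one dose sometimes just shifts disease later, even in immunocompetent mice, with rebound two to three weeks after dosing and deaths past the two-month mark. The evidence is mixed across labs, and pups grow resistant to enterovirus 71 as they age, so delay might be enough here. Relapse is a suspicion that I need to test.

I'll ask to keep survivors for three to four months, measure antibody half-life, and finish with quantitative RT-PCR on muscle, cord and brain. Earlier dosing usually protects better against this virus, and the contrary hint from lyssavirus is weak, but I'll let each timing's long-term survival decide.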